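When several samples tie, are they really alike? Consider variants of APC, a protein that speeds the attachment of ubiquitin to β-catenin. If the purified reaction runs briskly without APC, little substrate remains to reveal which variant helps most. Slowing it with a kinase inhibitor separates them. In general, differences shrink as a readout nears its upper limit.

**Worked case**

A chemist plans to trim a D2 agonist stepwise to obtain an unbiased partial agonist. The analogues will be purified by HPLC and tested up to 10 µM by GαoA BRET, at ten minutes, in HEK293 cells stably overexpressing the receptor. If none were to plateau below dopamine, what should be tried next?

Efficient coupling, like the brisk tagging reaction, may leave no room for differences. The analogues stand where the APC variants did, although here spare receptors, and not background activity, use up the range. The chemist might already have the desired compound and wrongly abandon the series.

Full-height curves should be expected in this assay, which can give 95–100% of dopamine's response for agonists weak enough to escape detection by cAMP. This does not hold in every laboratory, so run aripiprazole before making more analogues. If that weak partial agonist also reaches the top, rank the existing series by Gαi1 activation or arrestin recruitment at ten minutes. Assess bias from operational-model fits, subtracting dopamine's transduction coefficient, log(τ/KA), from each analogue's and testing whether the result differs between pathways.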